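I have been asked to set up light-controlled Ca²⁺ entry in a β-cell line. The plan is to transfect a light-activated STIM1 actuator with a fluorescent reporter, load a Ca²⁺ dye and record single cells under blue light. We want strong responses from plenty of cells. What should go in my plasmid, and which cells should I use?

My instinct is to take the brightest cells. But in HIT-T15 β-cells transiently expressing hBACCS2, more actuator gives smaller responses. STIM1 needs Orai channels to open, and strong expressers are short of usable ones. Adding species-matched Orai on the same transcript gets many cells responding across expression levels.

Other β-cell lines and actuators remain unsettled, so I will plot actuator-only ΔF/F against reporter brightness, and a decline will send me to compare a version carrying the channel. I will then use the construct and expression range with the best measured response.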